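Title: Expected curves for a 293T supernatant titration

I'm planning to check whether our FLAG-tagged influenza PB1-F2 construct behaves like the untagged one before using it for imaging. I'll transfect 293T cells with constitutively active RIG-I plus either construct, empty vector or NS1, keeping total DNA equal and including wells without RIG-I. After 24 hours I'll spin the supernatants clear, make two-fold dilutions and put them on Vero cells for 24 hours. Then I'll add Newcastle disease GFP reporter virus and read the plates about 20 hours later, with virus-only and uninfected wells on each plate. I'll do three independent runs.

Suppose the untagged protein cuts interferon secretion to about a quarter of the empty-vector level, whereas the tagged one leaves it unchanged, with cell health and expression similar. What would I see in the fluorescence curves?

This bioassay relies on the donor cells secreting interferon, the indicator cells responding to it, and the reporter virus being sensitive to the resulting state. These materials meet all three requirements. Active RIG-I induces interferon-β in 293T cells, Vero cells respond to human interferon while making no type I interferon themselves, and Newcastle disease virus is highly sensitive. More interferon therefore means less GFP.

Other secreted antiviral factors, chiefly interferon-λ, could contribute to protection. To hide a fourfold fall, they would have to supply much of the activity while escaping inhibition by PB1-F2. That is unlikely, because type I interferon should dominate and interferon-λ is induced through largely the same pathway. Carried-over plasmid or transfection reagent is also unlikely to matter, since it is similar across conditions, is diluted out, and cannot trigger type I interferon in Vero cells. The wells without RIG-I would reveal any such background.

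With fluorescence plotted against increasing dilution, the active supernatants should give sigmoid curves, rising from near the uninfected baseline to the virus-only plateau. The tagged PB1-F2 curve should overlie the empty-vector curve. The untagged curve should be roughly parallel but reach half-maximal fluorescence two twofold steps earlier. For illustration, if empty vector and tagged protein cross halfway at 1:128, untagged protein will cross at about 1:32. Untagged wells will thus be brighter through the transition, though not necessarily fourfold brighter, and the curves will converge wherever protection is complete or absent. NS1 should give a strong shift in the same direction, and supernatants without RIG-I should stay near the virus-only level throughout. Comparing midpoints, with enough dilutions to span them, should show that the tagged construct has lost this activity and is not a faithful substitute for imaging.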